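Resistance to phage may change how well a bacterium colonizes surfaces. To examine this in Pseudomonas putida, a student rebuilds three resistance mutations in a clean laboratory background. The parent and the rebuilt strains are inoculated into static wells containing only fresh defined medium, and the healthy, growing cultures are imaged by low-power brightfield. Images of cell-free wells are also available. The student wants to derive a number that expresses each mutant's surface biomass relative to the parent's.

Cells scatter light out of the imaging path. Let B be the background intensity at a pixel and I the observed intensity. For thin growth, I is approximately B exp(−km), where m is biomass per unit area and k is a constant. When attenuation is modest, the darkness D = (B − I)/B is therefore approximately km, and summing D over colonies gives a quantity proportional to their biomass.

This sum includes any dense object. In cultures heavily lysed by phage, it can gain a second term from large, matrix-independent aggregates, particularly in matrix-deficient strains. That term must be identified using an infected matrix-null control and excluded. Here, however, the wells hold only bacteria and fresh medium. With no phage lysis, the term drops out and the ordinary sum stands.

Accordingly, calculate D, smooth it lightly, and choose one threshold above the noise in cell-free wells. Sum D over all passing pixels, regardless of colony size. Divide each mutant's mean across replicate cultures by the parent's mean at the same time point.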